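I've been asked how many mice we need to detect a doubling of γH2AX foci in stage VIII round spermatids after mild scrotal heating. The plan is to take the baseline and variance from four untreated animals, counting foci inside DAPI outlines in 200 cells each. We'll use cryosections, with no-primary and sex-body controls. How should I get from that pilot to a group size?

My calculation would assume that every count comes from the compartment I've drawn, though something else is attached to its surface. Label on an attached structure can add counts in every animal, and replication never averages that away.

The attachment here is the acrosome. If it contributes spots, doubling the true foci will less than double my total. I would size the study for a bigger change than I could see, and might conclude that heating does nothing.

Anti-γH2AX may cross-react with the acrosome, though this is unproven and labs differ on seeing it. I can't tell from our controls, since one omits the suspect antibody and the other only shows it finding its proper target.

So the pilot gets peanut agglutinin at about 5 µg/mL and confocal stacks at 0.3 µm spacing, read plane by plane. If γH2AX tracks the cap, I'll subtract a blur-dilated acrosome mask and allow for unscorable cells. If not, whole nuclei will do. I'll keep step 9 cells out, as genuine remodeling signal begins around then. I'll calculate group size from the per-animal counts only after that check.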